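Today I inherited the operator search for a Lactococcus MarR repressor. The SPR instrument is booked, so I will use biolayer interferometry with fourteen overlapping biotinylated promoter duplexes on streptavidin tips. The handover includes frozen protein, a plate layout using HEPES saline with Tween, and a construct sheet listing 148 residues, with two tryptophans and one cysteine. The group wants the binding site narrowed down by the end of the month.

That cysteine decides my buffer. Even if it cannot reach its partner within a dimer, it could bond to another dimer. Interferometry senses accumulated material, so linked multimers could give large shifts on every tip and bury the real site. The inherited layout does nothing to prevent that.

I will pre-reduce the stock and put fresh 1 mM DTT in every baseline, association and dissociation well on the very first plate. I cannot count on leftover TCEP from purification. I will test 10, 100 and 1,000 nM, include unrelated DNA, subtract a reference tip and account for DNA loading. Then I can trim and align the hits.

If all fourteen respond, I will confirm that the protein really is reduced before reaching for dilution, salt or competitor. Mass photometry of reduced, untreated and peroxide-treated aliquots should show whether larger, reducible species form. If reduction makes no difference, I will look at aggregation, electrostatics and sticking to the tips.

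I am extrapolating from sparse SPR evidence, so I will also measure binding without DTT for comparison.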